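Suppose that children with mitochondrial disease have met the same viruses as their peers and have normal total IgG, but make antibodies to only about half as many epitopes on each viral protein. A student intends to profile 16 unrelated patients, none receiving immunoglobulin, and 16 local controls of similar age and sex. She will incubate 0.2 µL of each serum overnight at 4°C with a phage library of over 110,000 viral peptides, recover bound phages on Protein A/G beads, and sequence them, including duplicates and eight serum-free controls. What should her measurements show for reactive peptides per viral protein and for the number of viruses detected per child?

Protein A/G recovers phages bound by IgG, so each enriched peptide marks a recognised epitope, with some redundancy where peptides overlap. Halving the epitopes recognised should roughly halve the reactive peptides. Normal total IgG and equal serum volumes make antibody input comparable, while duplicates and serum-free controls remove sporadic hits and bead binders.

Could chance differences in HLA class II type distort the comparison? HLA influences which epitopes a child targets, but these are unrelated children compared with local controls, so each group should carry a mixture of alleles. Averaged across many proteins and 16 children per group, that variation adds scatter and is very unlikely to create or hide a twofold difference in breadth.

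Detecting a virus requires only a few of its peptides to be reactive. Most past infections leave enough to survive a halving, although some weak responses may slip below the threshold.

She should therefore find about half as many reactive peptides per viral protein in patients, with a similar or only slightly lower number of viruses detected per child.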